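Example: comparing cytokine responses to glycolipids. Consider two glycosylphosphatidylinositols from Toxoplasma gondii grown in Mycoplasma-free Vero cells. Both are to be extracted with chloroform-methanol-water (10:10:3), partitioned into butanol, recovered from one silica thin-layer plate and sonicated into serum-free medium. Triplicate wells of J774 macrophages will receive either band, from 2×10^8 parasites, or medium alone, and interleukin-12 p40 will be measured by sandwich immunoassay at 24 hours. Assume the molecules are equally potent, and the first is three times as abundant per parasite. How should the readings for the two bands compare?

Glycosylphosphatidylinositols stimulate macrophages through Toll-like receptors, and p40 secretion rises with dose until it saturates. Because dosing is by parasite number, similar recovery gives the first band's wells about three times as much agonist.

Could endotoxin drive the readings instead? The cultures supply no evident bacterial source, and both bands share the solvents, plate and medium. Any trace introduced that way should affect both similarly, so it is unlikely to erase or reverse their order.

The first band should therefore give more interleukin-12 p40 than the second, with medium alone lowest. The difference need not be threefold, and it will narrow if both doses approach the plateau.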